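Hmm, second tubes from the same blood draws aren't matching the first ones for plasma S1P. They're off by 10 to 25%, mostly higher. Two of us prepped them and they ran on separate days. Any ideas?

My best bet is handling before the plasma came off the cells, since red cells and platelets both add S1P. In order, I'd check:

- The second tubes may have waited longer. Compare times, and spin within 30 minutes of the draw.
- One of you may pipette closer to the buffy coat. Leave 5 mm behind, respin at 2,500 g for 15 minutes, and reject pink samples.
- Calibration or internal standard dosing may differ, especially if the QCs shifted too. Share stocks and pipettes. This comes first if your tubes were aliquots of already separated plasma.

To tell which, have one person re-extract six pairs in one run. If the gap persists, it's in the plasma, so use the more promptly processed set. If it vanishes, both extract one pool side by side to separate operator from day.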